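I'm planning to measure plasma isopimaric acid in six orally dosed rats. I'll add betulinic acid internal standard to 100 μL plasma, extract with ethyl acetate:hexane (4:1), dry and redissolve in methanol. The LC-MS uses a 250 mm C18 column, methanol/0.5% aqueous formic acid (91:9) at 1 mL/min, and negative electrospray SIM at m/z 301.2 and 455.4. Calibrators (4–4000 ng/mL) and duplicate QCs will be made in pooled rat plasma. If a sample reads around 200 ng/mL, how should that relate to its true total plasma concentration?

Solvent extraction with plasma calibration was developed for small, stable, lipophilic drugs. It assumes that spiked compound behaves like compound that arrived through dosing, and that nothing else contributes to the measured peak. Isopimaric acid fits the first assumption well. It is probably extensively bound to albumin, but that binding is reversible, and the solvent disrupts it and draws out the acid. Incomplete recovery would affect calibrators and samples similarly, so the measurement represents bound plus free compound.

Selectivity deserves more thought, because SIM at m/z 301.2 cannot distinguish isomers such as endogenous eicosapentaenoic acid or other resin acids from softwood bedding. An interferent would have to coelute and differ from the calibration pool by roughly 30 ng/mL equivalents to shift this result by 15%. The long column offers useful separation, and a background that large would ordinarily be obvious in the pooled blank, the 4 ng/mL calibrator or predose plasma.

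Dosed animals may also contain an acyl glucuronide that the calibrators lack. To matter, it would have to be abundant and revert to the parent during handling. That is unlikely with chilled plasma and a mild extraction without alkali, and the polar conjugate should largely remain in the aqueous phase.

A reading of 200 ng/mL lies comfortably within the calibrated range and should therefore estimate the true total plasma concentration directly. With clean blanks and passing QCs, agreement within roughly 15%, or about 170–230 ng/mL, is a reasonable expectation. No correction for recovery or protein binding is needed.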